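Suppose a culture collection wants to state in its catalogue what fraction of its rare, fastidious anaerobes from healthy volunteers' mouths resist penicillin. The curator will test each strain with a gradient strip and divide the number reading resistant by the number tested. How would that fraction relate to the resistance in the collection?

Let p be the fraction resistant by reference agar dilution, and s the share of those that strips detect. Assuming strips produce negligible false resistance, the observed fraction is s × p.

Across mixed rare, fastidious anaerobes and *Capnocytophaga*, s is about one half. It varies by genus, so we cannot borrow that value to solve for p here.

The missing portion, (1 − s) × p, lies entirely among strip-susceptible strains. The curator should therefore retest those by agar dilution at the same breakpoint, add the resistant ones to the count, and publish that fraction.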